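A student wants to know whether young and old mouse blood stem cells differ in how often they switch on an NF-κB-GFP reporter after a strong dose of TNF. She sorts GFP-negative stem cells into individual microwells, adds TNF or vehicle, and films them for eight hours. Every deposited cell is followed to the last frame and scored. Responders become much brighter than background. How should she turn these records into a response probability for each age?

Use the ordinary positive fraction. If each of N starting cells turns green with probability p, the expected count is Np, so k observed responders give p ≈ k/N.

Such fractions can mislead about basal signaling in fresh marrow, where faint chronic activity may be missed and activated old cells may differentiate out of the stem cell gate before counting. Here, membership was fixed before a strong stimulus and every cell was scored, so differentiation removes nothing from k or N. Calculate k/N per mouse, alongside vehicle, and compare the ages.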